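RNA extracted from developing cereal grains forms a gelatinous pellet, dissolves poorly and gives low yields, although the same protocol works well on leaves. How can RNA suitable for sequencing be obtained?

The gel is almost certainly starch and other polysaccharides coprecipitating with the RNA. Hot or guanidinium-based buffers make starch swell, so remove it first.

Grind 50 to 100 mg of grain in liquid nitrogen and suspend it in cold Tris buffer containing about 150 mM LiCl, 50 mM EDTA, 1% SDS and 1% mercaptoethanol. Immediately extract with phenol and chloroform, spin, and take the aqueous phase into TRIzol. Finish on a silica column with DNase treatment.

Alternatively, use CTAB extraction followed by overnight precipitation in 2 M LiCl at 4°C, although this loses small RNAs. If pellets still gel, halve the tissue and precipitate with isopropanol plus sodium citrate and NaCl.

Aim for A260/230 near 2 and a RIN above 7, and quantify by fluorescence.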